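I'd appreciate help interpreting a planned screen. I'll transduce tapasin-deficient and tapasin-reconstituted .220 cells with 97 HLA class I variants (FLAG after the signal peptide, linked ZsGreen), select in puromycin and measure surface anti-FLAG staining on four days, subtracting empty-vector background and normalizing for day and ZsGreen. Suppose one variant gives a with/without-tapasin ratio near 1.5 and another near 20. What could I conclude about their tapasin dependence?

I first wonder whether anti-FLAG is counting properly assembled HLA, since it would also detect misfolded heavy chains. Each variant carries the same tag in both lines, so staining efficiency cancels, although tapasin-independent escape of misfolded protein would not. That would push ratios towards one. To turn a true 20 into 1.5, however, such material would have to exceed the properly assembled signal in the reconstituted cells. That is unlikely, because a small amino-terminal tag is generally tolerated and unassembled heavy chains are mostly retained or quickly cleared.

The two lines could also differ in construct expression, but ZsGreen normalization addresses this, and any remaining general difference would affect both variants similarly. Background subtraction matters more for the high ratio, because its denominator is small. A twofold error there would give 10 or 40, still far from 1.5.

I would conclude that the first variant is largely tapasin independent, reaching about two thirds of its reconstituted surface level without tapasin, while the second is strongly dependent, reaching only about 5%. Provided both stain clearly above background with tapasin, that contrast is sound for surface expression in these cells, though the value of 20 is approximate.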